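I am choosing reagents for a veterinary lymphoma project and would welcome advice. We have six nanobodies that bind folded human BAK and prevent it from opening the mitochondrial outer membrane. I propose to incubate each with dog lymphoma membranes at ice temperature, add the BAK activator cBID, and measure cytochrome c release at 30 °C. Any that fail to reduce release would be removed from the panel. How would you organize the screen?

Screen each nanobody after both cold and 30 °C pre-incubation, matching dose and duration. The antibody 14G6 blocks human BAK in fibroblast membranes after ice, yet requires 30 °C to inhibit mouse BAK well. Your panel need not follow suit, but if it does, you would discard useful binders.

Add cBID afterward. Give each temperature a human control and wells without nanobody, cBID or either, and calculate inhibition within that temperature. Reduce warming if it triggers release alone. Before rejecting a candidate, extend incubation, then raise its dose, and test binding. Use warmth wherever it clearly improves blocking.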